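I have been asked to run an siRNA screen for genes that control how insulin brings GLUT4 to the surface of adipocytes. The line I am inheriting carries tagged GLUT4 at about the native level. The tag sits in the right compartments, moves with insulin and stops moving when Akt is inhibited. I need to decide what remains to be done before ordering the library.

I should first knock down about ten known regulators in both this line and its parent. My existing checks never tested gene depletion, and a reporter can pass them all while missing most knockdown effects. I will divide each surface signal by its non-targeting control and regress tag responses on parental endogenous GLUT4 responses, then compare endogenous transferrin receptor likewise. I want slopes near one, with only replicate-sized scatter. If only GLUT4 is flat, the reporter is suspect and I will screen parental cells. Important negatives get retested there regardless.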